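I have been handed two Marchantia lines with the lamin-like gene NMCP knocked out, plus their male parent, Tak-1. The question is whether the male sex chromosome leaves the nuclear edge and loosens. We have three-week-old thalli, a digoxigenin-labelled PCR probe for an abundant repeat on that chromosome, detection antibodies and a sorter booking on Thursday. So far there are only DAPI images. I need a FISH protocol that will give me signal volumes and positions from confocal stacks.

The detail that matters is that these nuclei lack a lamina protein. My instinct is to protect them with 4% formaldehyde and trust the repeat to shine through. But fixation that works in wild type can leave an NMCP knockout completely blank, even at a high-copy target. Crosslinks may hinder denaturation or probe entry, though that is untested. I will start at 0.1% for all three lines.

1. Stock volume equals final volume × target concentration / stock concentration. For 20 mL at 0.1%, I need 125 µL of 16% stock.

2. I will pilot 0.1%, 0.3% and 1% on every line, all for thirty minutes under vacuum at one temperature, then sort and hybridize. Testing Tak-1 alone would miss the very failure I am worried about.

3. For each sample I will divide intact nuclei with signal by all intact nuclei examined. Faint, diffuse signals count, since they may be the most altered loci. I will choose one concentration with high, similar detection and unbroken DAPI outlines across the lines.

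4. If a knockout stays blank, I will probe its chromosome spreads fixed in 3:1 ethanol and acetic acid. Signal there means the repeat is present and my preparation is at fault, so I would try less formaldehyde.

5. I will confirm that lightly fixed Tak-1 keeps its compact, peripheral locus. That cannot exclude damage peculiar to the knockouts, so I will also compare nuclear size and shape before and after hybridization in each line.

6. I will compare signal volume and distance to the edge only among identically fixed samples, and give detection rates alongside.

The basis for 0.1% is qualitative and limited to one Marchantia repeat with this type of probe, so my pilot has the last word. Directly labelled oligos might tolerate more fixation. Any protein immunostaining can stay at 1%.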